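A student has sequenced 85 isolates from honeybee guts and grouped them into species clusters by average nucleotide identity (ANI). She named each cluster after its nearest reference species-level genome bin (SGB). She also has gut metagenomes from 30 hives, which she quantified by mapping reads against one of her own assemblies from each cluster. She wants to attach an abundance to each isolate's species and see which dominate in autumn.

**1. Most people would first join isolates to abundances by cluster. Is that right here?**

Yes. Each abundance row belongs to one of her assemblies, and she knows which cluster that assembly represents. She should list each isolate's representative, join on that genome's identifier, and rank the clusters in the autumn samples. Isolates in one cluster share a single species abundance, which she should count once.

**2. When would a join based on ANI labels be unsafe?**

It would be unsafe if the abundances came from a marker-based profiler such as MetaPhlAn. Markers can place a whole bin's isolates under a different SGB from their nearest whole-genome match, even with the same database release. She would then profile simulated reads from members of every bin, adopt consistent alternative labels, and assign genomes that missed the ANI cutoff in the same way.

**3. Would that simulation improve her present analysis?**

No. She mapped reads directly to her own genomes, so no profiler assigned a second set of labels. Changing a cluster's reference name would leave its reads and its members unchanged. She can proceed with the ordinary join.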